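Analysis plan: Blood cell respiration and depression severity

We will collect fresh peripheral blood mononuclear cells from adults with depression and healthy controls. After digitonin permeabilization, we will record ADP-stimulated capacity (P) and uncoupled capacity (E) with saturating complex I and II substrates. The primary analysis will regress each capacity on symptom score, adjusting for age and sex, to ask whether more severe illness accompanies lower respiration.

Before enrollment, aliquots of healthy control cells will each undergo the entire assay at a different digitonin dose. We will fix the dose that brings E and P closest while preserving high values of both. The maximum of a succinate and ADP titration will not be used, because this biphasic response overshoots the appropriate dose. Insufficient digitonin underestimates P, while excess suppresses E and eventually both outcomes, distorting the regressions.

Runs with E/P or P/E below 0.8 will be flagged and exclusions reported. Unusual patient samples will be retested at adjacent doses, since their imbalance may be real.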